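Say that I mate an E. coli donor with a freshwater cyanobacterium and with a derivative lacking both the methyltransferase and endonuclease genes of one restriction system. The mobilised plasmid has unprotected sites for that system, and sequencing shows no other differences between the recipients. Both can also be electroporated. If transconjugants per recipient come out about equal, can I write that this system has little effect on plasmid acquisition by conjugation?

Equal frequencies would show only that the deletion has little net effect. A methyltransferase can repress a separate, methylation-dependent nuclease, so deleting it may introduce a new obstacle as the old one disappears. That needs no extra mutation for sequencing to find. The evidence does not yet extend to conjugation, so treat it as something to test in your strain.

Make a recipient missing just the endonuclease and repeat the matings. Divide its transconjugant frequency by the wild type's, analysing replicates on a log scale.

To assess the existing mutant, electroporate it with equal masses of plasmid isolated from itself, the wild type and E. coli, using independent preparations. Suspect methylation-dependent restriction if self-derived DNA clearly beats wild-type DNA. If E. coli DNA alone fares badly, another restriction–modification system is also a candidate. Should a barrier emerge, express the methyltransferase while growing the recipients and look for improvement over empty vector.

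For now, report the net change and leave the system's contribution open. Write your sentence about its strength from the matings with the endonuclease-only recipient.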